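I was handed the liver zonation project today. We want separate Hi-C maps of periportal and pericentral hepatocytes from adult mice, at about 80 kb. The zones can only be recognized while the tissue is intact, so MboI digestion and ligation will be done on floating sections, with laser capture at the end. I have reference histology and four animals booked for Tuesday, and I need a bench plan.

My instinct is to cut 100 µm slices so they survive the washes, but that would sacrifice the digest. MboI cuts poorly in liver sections above about 10 µm, and uncut chromatin gives me no ends to ligate. I need sections one nucleus thick, with their strength coming from fixation.

1. I will fix small blocks in 1% paraformaldehyde for 4 h at 17°C and quench with glycine. Less than 3 h would leave them too soft to cut. Clear nucleosomal bands after micrococcal nuclease (MNase) digestion will show I haven't overfixed.
2. I will cut at 8–10 µm in ice-cold PBS, starting the vibratome at 0.5 mm/s and 0.75 mm amplitude.
3. I will lyse for 20 min on ice in buffer with 0.2% Tween-20.
4. Next comes 1.2% SDS for 1 h at 65°C, then 1% Triton X-100 for 15 min at 37°C. The sections can take this, and shortening the SDS step would cost me digestion.
5. I will digest with MboI overnight at 37°C, fill in with biotin for 2 h at 37°C, and ligate for 8 h at 25°C.
6. Only then will I stain and capture the zones.

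On spare sections, I want to see the DNA drop to a shorter smear after digestion and return to a sharp, high band after ligation. The thickness limit rests only on liver gels with one enzyme and one fixation, so I will include a few thicker sections to see it for myself. That check must use MboI, because MNase also digests sections that are too thick.

Most of my nuclei will be sliced, so I should count two profiles per cell equivalent. For 80 kb I need roughly 750 diploid equivalents, or about 1,500 profiles per zone per mouse. I will confirm the yield by dividing DNA mass by 6 pg.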